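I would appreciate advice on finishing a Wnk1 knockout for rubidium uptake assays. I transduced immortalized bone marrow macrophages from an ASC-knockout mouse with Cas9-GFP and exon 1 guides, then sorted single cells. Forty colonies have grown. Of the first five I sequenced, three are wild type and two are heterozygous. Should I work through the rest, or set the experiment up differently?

Most people would simply genotype the remaining colonies, and that is the right move here. Wnk1 nulls become hard to recover when immortalized macrophages have a complete NLRP3 inflammasome, apparently because increased ion loss drives them into pyroptosis. Your cells have no ASC, so NLRP3 cannot activate caspase-1 and that obstacle is absent. You have no reason to change lines or move to Cre deletion.

Five clones say very little. The chance of seeing no null among n clones is (1 − p)^n. With p near one fifth, five will miss about a third of the time. Your heterozygotes also show that the guides cut.

Sequence the other 35, from which you can reasonably expect several nulls. The frequency is only approximate, so if none appears, measure editing efficiency in the transduced pool. Confirm candidates by western blot, running a gradient gel and transferring overnight in the cold. Then freeze the confirmed knockouts and measure their rubidium uptake against wild-type Wnk1 clones from the same sort.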